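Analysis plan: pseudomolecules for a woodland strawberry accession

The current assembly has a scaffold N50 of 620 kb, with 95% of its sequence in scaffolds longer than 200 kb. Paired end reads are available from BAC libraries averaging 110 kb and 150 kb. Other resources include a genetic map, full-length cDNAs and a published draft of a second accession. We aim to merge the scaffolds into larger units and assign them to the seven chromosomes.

We will link the scaffolds directly with the BAC pairs. That choice causes trouble when inserts are several times longer than the scaffolds, because pairs then pass over neighbors and create interleaved chains with inflated gaps. Such assemblies first need intermediate links from a relative's draft or from fosmids. Here, nearly all the sequence lies in scaffolds longer than either insert, so pairs will ordinarily connect true neighbors. The second accession is therefore not needed for ordering.

1. We will align the BAC ends and retain pairs whose reads both place uniquely.
2. We will apply the 110 kb library before the 150 kb library, requiring at least two clones that agree on orientation and distance for each join.
3. We will position and orient the resulting super-scaffolds using the genetic markers.

Routine validation will compare overall span with the genome size estimated from input scaffolds and unassembled reads. We will also plot map distance against sequence position, tally cDNAs aligned in one piece, and check that unassigned scaffolds carry few genes.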